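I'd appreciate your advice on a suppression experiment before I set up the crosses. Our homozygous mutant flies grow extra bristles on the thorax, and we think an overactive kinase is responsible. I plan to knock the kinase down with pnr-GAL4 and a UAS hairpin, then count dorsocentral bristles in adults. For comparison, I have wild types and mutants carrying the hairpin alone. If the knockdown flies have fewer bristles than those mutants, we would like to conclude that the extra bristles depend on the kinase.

Your essential comparison is with mutants that also carry pnr-GAL4. This driver is a homozygous lethal insertion in pannier, which helps specify dorsocentral bristles. One copy could lower the count without any knockdown and imitate suppression. If it instead raised the count in your mutant, it could hide real suppression. Hairpin-only flies reveal neither effect.

Rear three groups at one temperature and score the same sex: wild types (W), mutants with one driver copy (D), and mutants with that same driver chromosome plus one hairpin copy (R). Estimate suppression from the mean counts as D − R, with a confidence interval. The fraction corrected is (D − R)/(D − W). If the driver worsens the phenotype, partial correction may reflect only the removal of that addition.

Add plain mutants (M) if you have room. D − M tells you whether the driver really modifies your mutant, and comparing hairpin-only flies with M checks for leak. Before crediting the kinase, confirm with a second hairpin and an independent thoracic driver, which will need its own driver-only mutant group.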